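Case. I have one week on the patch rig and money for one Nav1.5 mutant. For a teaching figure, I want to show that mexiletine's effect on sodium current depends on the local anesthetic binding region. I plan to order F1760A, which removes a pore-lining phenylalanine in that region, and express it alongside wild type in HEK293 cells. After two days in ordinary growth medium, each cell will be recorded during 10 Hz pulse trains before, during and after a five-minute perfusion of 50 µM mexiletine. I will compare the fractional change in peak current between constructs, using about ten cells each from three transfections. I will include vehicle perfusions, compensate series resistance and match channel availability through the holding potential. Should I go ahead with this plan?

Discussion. With only one mutant to buy, I need a difference between constructs to mean what I say it means. First the channel has to fold and reach the surface. A pore mutation could prevent that, but I know F1760A as a standard, functional Nav1.5 mutant with much weaker local anesthetic block. That is background knowledge of the channel, not something my design proves. Somewhat lower expression would be tolerable because each cell is its own reference.

Could mexiletine increase surface expression and disguise its own block? It can rescue trafficking of some sodium channel variants, but that takes hours of exposure. My cells spend two days in ordinary medium and meet the drug for only five minutes, so I can drop that worry.

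Once I break in, currents may run down and inactivation may drift toward negative voltages. Either could mimic block, but vehicle perfusions measure the drift and washout tests reversibility. Large currents could cause voltage errors that shrink as the drug acts, which my series resistance compensation addresses. Any endogenous HEK293 sodium current should be small beside the expressed current.

Then the drug crosses the membrane and reaches the pore, binding preferentially as channels open and inactivate. A mutant could look resistant merely because fewer channels start out inactivated, but I am matching availability. That doesn't make gating identical during the train, although this residue's well-established role in binding makes gating alone an unlikely explanation. At 10 Hz, 50 µM should build up clear block in wild type, and the drug-free train shows how much decline pulsing causes by itself.

Finally, the mutant may retain some block, since the drug has other contacts and a weak resting-state action. My claim needs only a clear reduction. About ten cells per construct across three transfections should resolve an effect this large, and fits into a busy week.

I am quite confident that wild type will show substantial, reversible block and F1760A markedly less. I'll order the mutant and run the experiment as planned.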